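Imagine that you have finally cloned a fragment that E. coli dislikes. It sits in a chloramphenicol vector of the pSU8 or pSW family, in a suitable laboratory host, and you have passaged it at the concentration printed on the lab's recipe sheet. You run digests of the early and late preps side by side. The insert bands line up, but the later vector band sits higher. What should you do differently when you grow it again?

Your instinct may be to select harder, but think about which cells that rewards. Many laboratory strains contain the mobile element IS10, sometimes without any hint in the genotype. Now and then it lands between the cat promoter and coding sequence. We think its outward-facing promoters give struggling cells extra resistance, though that remains an inference. Even an everyday 25 to 40 µg/ml can then let their descendants take over. You harvest a perfect insert in a backbone that has gained 1.3 kb.

So go back to an unaffected clone and select gently. Use about 10 µg/ml from the very first plate and in every broth afterwards. Make sure the empty host cannot grow at that level, and keep transfers to a minimum. Lowering the dose later will not undo an insertion.

To establish what happened, amplify and sequence the cat promoter region, where you would expect IS10 bounded by a 9 bp duplication. And keep running those paired digests, with enzymes that leave IS10 uncut. This advice rests on few constructs, and gentle selection only improves your odds.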